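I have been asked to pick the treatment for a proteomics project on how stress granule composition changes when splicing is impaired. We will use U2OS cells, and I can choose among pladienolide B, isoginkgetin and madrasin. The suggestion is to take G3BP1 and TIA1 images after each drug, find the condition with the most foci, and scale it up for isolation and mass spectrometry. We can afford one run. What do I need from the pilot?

I need to know what I would be isolating. Picking the condition with the most foci would lead me to madrasin, whose small G3BP1/TIA1 puncta are not canonical stress granules. I could spend the budget on the wrong structure. I would also miss that isoginkgetin and prolonged pladienolide B nearly abolish granule formation, since resting cells have almost none to lose.

First, I will set up vehicle and each drug with and without 0.25 mM arsenite for the final 30 minutes. My starting conditions are 100 μM isoginkgetin for 4 hours, 30 μM madrasin for 4 hours and 0.5 μM pladienolide B for 24 hours. Arsenite alone must give granules in most cells, or I will adjust its dose.

Second, I will add shorter pretreatments and measure granule area as well as the percentage of positive cells. After 6 hours of pladienolide B, granules still form but are smaller, which may leave something to isolate.

Third, wherever a drug alone gives puncta, I will co-stain for eIF3b, eIF4B and RPS6. Separate wells will get cycloheximide (100 μg/ml, 30 minutes) or ISRIB pretreatment (5 μM), with canonical granules as controls. Madrasin puncta lack all three proteins and resist both drugs. I will judge the tests together, remembering that after madrasin plus arsenite most cells do form granules with eIF3b and eIF4B, though without RPS6.

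Fourth, I will confirm any suppression with SF3B1 siRNA for 72 hours or a second inhibitor other than madrasin, and with 1 μM thapsigargin for an hour. These are reasonable checks, but they won't prove the drug works through splicing. Too little cytoplasmic mRNA is the likely explanation, only partly tested, and isoginkgetin might act on translation or condensation.

I will book the run only for a condition that leaves verified granules, trying short pladienolide B plus arsenite first, against arsenite alone.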